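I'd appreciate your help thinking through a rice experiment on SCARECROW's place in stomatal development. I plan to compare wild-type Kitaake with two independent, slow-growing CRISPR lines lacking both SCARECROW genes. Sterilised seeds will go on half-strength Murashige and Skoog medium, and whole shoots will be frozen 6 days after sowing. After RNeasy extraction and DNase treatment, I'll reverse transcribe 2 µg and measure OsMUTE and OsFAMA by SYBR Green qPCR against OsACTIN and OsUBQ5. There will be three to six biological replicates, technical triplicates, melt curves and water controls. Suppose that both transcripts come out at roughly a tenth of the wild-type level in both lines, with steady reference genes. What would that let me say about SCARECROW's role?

Because your mutants grow slowly, the first alternative to consider is that equal age means unequal stage. OsMUTE and OsFAMA are expressed transiently in developing epidermis near the bases of young leaves, so their whole-shoot levels depend on how much of that tissue you collect. Steady reference genes would not reveal a shift in that proportion.

For delay alone to explain your result, however, the mutants would need about a tenth as much stomata-forming tissue per unit of RNA. That is hard to achieve here. Rice has leaf primordia already in the embryo and develops leaves in overlapping succession, so a seedling running a day or two behind should still be making stomata. Using equal RNA input and reference genes removes the effect of size itself, and a smaller shoot may even be proportionally richer in young tissue. Delay could plausibly shift the figures by something like twofold in either direction, as a rough estimate, but tenfold would require something close to arrest. Noting leaf stage at harvest will show whether you are anywhere near that.

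The other consideration is what a fall in these transcripts represents. It could mean less expression in each precursor or fewer cells reaching the stages that express them. Whole-shoot qPCR cannot separate these, which limits the mechanistic detail, but both would implicate SCARECROW in the pathway.

You could therefore say that the two SCARECROW genes, taken together, are required for normal OsMUTE and OsFAMA expression in young shoots, with agreement between independent lines making an off-target mutation unlikely. That supports a positive role in stomatal development, acting at or before the OsMUTE stage, with lower OsFAMA as a likely downstream consequence. It would not establish that SCARECROW regulates either gene directly. Imaging stomatal files at the leaf base would be the natural next step to locate where development stalls.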